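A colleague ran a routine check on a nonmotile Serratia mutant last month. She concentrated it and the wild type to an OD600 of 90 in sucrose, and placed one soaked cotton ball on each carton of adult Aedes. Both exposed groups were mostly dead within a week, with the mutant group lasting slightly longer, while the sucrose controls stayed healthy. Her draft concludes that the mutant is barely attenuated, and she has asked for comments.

Calling the mutant barely attenuated may blame it for deaths caused by water restriction. Only the controls had a clean drink, and lacking one can cost a mild strain's hosts many more days than the wild type's, squeezing the curves together. She should repeat all treatments with a separate, continuously available feeder of sterile water, keeping matched cartons without it. For each strain, she should subtract median survival without water from that with water, and test the strain-by-water interaction. Gut counts in both conditions will help distinguish relief from water stress from reduced exposure.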